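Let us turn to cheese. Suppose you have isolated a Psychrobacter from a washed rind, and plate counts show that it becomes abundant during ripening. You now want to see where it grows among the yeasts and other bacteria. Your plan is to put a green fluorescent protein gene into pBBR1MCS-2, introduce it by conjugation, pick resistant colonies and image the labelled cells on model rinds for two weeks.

Before you build anything, ask whether this bacterium can copy that plasmid. "Broad host range" describes success in many hosts, and it guarantees nothing about yours. In some Psychrobacter strains pBBR1MCS-2 fails to establish, apparently because it does not replicate. You could adjust donor ratios for a month and still have bare plates.

What can help is borrowing from a plasmid that naturally lives in Psychrobacter. Add its replication gene, promoter and origin to your backbone, or request a shuttle that already has them. Make that your first choice unless you know of a vector that replicates in your isolate.

Now, laboratories do not all see this failure, and ordinary pBBR1MCS-2 is good enough for complementation in at least one strain. So you test. Transfer both empty vectors into the rind isolate and count transconjugants per recipient. Purify some and recover intact plasmid. Then grow them for two weeks without antibiotic, as they will grow on the cheese, and score the fraction still resistant. When a backbone passes, add your fluorescent marker.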